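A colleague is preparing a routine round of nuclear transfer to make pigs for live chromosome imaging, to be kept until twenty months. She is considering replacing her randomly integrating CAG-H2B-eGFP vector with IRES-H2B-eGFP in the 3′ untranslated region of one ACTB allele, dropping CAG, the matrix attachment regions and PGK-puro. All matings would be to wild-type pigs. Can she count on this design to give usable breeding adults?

Yes. This heterozygous design gives fertile pigs whose cultured cells, at about half the CAG brightness, support live chromosome imaging. Her old vector can yield normal-looking piglets that develop severe lameness, tremor and ataxia at three to five months. Although the responsible component is uncertain, the knock-in avoids that disease through at least two years. Her matings also avoid homozygotes, whose safety isn't established. She should switch, confirm both junctions and the wild-type allele by PCR, and see her founders into adulthood before expanding the line.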